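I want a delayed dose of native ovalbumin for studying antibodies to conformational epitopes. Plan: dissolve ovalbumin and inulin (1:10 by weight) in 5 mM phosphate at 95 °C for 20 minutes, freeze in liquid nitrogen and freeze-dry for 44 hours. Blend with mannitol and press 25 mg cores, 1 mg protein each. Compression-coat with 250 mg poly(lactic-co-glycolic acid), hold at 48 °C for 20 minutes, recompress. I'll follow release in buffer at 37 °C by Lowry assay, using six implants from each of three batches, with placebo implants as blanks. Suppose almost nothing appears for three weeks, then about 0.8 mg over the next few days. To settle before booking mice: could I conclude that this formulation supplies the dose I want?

The release profile would show a three-week lag followed by about 80% of the loaded protein, with the placebos accounting for background from the excipients. However, Lowry responds to peptide bonds and certain side chains, so it reads folded and unfolded ovalbumin much alike.

Could manufacture have unfolded it? Freeze-drying in tenfold excess inulin is fairly protective, and 20 minutes at 48 °C is mild for a dry protein. The first step is the problem. Ovalbumin unfolds in water at roughly 75 to 80 °C, and 20 minutes at 95 °C will denature most of it, largely irreversibly. Inulin at this ratio will not bridge that gap. In such dilute buffer the aggregates can stay soluble, so a clear solution and good recovery would be no reassurance. Mice could still make antibodies, but against an antigen that had lost many of the conformational epitopes of interest.

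The fix is to dissolve the inulin hot on its own, cool it to room temperature, then add the ovalbumin and freeze promptly. Released protein should then be compared with fresh and deliberately heated ovalbumin in a conformation-sensitive ELISA, with size-exclusion chromatography for aggregates. That also tests whether it survives three weeks inside the acidifying polymer.

No, this formulation would supply a delayed dose of mostly denatured ovalbumin. Remake it and confirm native protein in the released material before booking mice.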